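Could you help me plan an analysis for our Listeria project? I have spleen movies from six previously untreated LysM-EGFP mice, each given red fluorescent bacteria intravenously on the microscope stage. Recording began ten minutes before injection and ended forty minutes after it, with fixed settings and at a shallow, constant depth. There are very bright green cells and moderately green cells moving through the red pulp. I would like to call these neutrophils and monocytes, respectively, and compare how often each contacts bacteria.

Go ahead and classify the cells by brightness, using the frames before injection to set your cutoff. That distinction breaks down in established splenic Listeria infection, when neutrophils and inflammatory monocytes carry similar amounts of EGFP, which is why cells at foci after a day or two are pooled. Your recordings end at forty minutes. That leaves too little time for much new EGFP to accumulate, and it is well inside the first two hours, when the resting distinction is customarily used.

1. Segment the motile green cells and subtract the local background from their mean intensities.
2. Plot the preinjection intensities for each mouse, and place the cutoff in the valley between the intermediate and bright peaks.
3. Label each track once from its median intensity, calling bright cells neutrophils and intermediate cells monocytes.
4. Count bacterial contacts using the same distance and duration rule for both types.
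5. Divide each type's contacts by its total tracked time after injection, then compare the paired rates with the mouse as your unit of replication.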